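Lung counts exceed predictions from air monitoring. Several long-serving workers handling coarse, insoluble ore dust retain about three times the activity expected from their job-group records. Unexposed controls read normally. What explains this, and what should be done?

Most likely the job-group records underestimate what these people inhaled. A threefold gap is quite plausible, but there are three explanations to separate.

- Intakes were higher than recorded. Some samplers, including seven-hole heads, undercollect coarse dust, and loaded filters absorb alphas. Area samplers and group averages miss dust raised close to the worker, and early years were often dustier. Review individual task histories and repeatedly run personal samplers validated for coarse dust beside the existing monitors. Correct for self-absorption, use arithmetic means and check breathing rates (1.2 m³/h for light work, 1.7 for heavy).
- The lung model doesn't fit. Mouth breathing or a finer fraction may put more dust in the deep lung, or very insoluble ore may clear more slowly than assumed. Measure activity by particle size and solubility in simulated lung fluid, then recalculate.
- The counts read high. Normal controls don't exclude skin contamination, radon progeny or calibration errors. Check chest wall corrections and the assumed decay chain equilibrium.

Start by recounting after a shower, in clean clothes, following a week or more away from the dust. A large fall suggests contamination or recent deposits, while a steady result supports long-term retention. Faecal and urine assays, with further counts over several months, help distinguish higher intake from slower clearance.

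Meanwhile, treat the results as real. Involve the radiation protection adviser and occupational physician, tighten dust controls, explain the findings to the workers and count their colleagues. If confirmed, reassess doses from the individual measurements, rather than tripling everyone's, and check whether they need reporting. Better air sampling may not close the gap, so keep checking the most exposed by lung count or urine.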